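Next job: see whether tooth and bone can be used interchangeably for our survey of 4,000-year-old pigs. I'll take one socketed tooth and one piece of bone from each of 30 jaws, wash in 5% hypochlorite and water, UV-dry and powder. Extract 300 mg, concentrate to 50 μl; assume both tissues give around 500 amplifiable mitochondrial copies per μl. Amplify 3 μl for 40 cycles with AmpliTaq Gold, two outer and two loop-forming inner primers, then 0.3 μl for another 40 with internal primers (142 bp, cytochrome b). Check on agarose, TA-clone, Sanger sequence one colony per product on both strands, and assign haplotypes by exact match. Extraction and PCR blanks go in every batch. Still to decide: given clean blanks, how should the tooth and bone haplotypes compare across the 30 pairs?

Tooth and bone from one jaw carry the same mitochondrial haplotype, and about 1,500 starting copies per reaction should make the majority sequence of each product correct. One colony, however, represents a single molecule, errors included. Ancient templates carry deaminated cytosines, which read as C-to-T or G-to-A changes, and Taq adds its own mistakes over roughly 35 to 40 effective doublings. Sequencing both strands just reads the same cloned error twice, and blanks only test for contamination.

As a rough estimate, depending on preservation, 20 to 40% of clones could carry at least one false base. Under exact matching, an error in either clone splits the pair. I should therefore sequence the products directly, or take a consensus of about eight clones, and confirm differences with an independent PCR. The pairs should then agree almost without exception.

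With one colony per product, expect many pairs, very roughly 10 to 20 of the 30, to disagree by a base or two, even if the tissues are fully interchangeable.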